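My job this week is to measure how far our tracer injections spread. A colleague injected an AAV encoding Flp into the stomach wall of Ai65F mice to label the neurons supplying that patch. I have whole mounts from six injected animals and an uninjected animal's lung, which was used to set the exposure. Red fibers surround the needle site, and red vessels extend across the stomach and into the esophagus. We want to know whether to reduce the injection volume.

Outlining everything red could greatly overstate the spread, because Ai65F can make tdTomato in stomach and esophageal vessels without receiving any Flp. I will regard those vessels as probable background. The lung cannot settle this, since it can be dark while gut vessels glow. I need stomach and esophagus from uninjected Ai65F mice, matched for reporter copies, staining and exposure. Evidence for this background is limited, so those tissues will decide. I will drop any labeling shared by both groups, measure the extent of what remains, and only then judge the volume.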